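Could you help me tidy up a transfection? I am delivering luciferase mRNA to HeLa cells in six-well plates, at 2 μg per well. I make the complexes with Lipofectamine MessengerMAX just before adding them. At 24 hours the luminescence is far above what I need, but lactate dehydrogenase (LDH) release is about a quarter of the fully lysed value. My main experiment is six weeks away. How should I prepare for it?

Keep making the complexes just before use, and titrate the dose down.

Preparation date deserves attention when mRNA is carried by an amphipathic peptide such as WRAP5 at a membrane-damaging dose. Those particles can become gentler after a month or more at 4 °C while still expressing well. Your carrier is a lipid reagent, so that behavior gives you no reason to store your complexes. Follow the manufacturer's mixing times.

Set up replicate wells with 0.5, 1 and 2 μg of mRNA, scaling the reagent with the dose and trying both ends of its recommended range. Include reagent-only, untreated and fully lysed wells on each plate, and keep the cell density and medium consistent.

At 24 hours, read luminescence and LDH. Calculate percent toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). Choose the least damaging condition that gives enough light. Since you have signal to spare, a lower dose will probably do. Confirm it on another day, then mix fresh complexes for the main experiment.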